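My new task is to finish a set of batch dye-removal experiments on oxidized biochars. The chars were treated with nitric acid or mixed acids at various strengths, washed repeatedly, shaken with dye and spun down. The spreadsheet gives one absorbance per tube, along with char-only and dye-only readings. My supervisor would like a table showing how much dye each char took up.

A lower absorbance means less dye only if the dye's spectrum has stayed the same. With these chars I cannot assume that. Nitric acid or harsh nitric/sulfuric treatment can produce brown solubles that outlast washing and seem to bind dye in the liquid. The band can slide about 35 nm toward longer wavelengths, which in my spreadsheet would look just like uptake. The char-only readings tell me nothing about what happens to the dye.

So the table waits. For each char, dye and pH, I need whole spectra of the supernatant, the dye alone and a dye-free extract made at the same dose and time. I will subtract the extract and see whether the peak's position and shape survive. Since the binding explanation is only an inference, I will also put known dye into the extract and check its response directly.

Where nothing changes, I can use 100 × (control concentration − residual concentration)/control concentration. Where the peak moves, I will record the leaching and shift, with no percentage or rank until an independently validated method supplies one.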